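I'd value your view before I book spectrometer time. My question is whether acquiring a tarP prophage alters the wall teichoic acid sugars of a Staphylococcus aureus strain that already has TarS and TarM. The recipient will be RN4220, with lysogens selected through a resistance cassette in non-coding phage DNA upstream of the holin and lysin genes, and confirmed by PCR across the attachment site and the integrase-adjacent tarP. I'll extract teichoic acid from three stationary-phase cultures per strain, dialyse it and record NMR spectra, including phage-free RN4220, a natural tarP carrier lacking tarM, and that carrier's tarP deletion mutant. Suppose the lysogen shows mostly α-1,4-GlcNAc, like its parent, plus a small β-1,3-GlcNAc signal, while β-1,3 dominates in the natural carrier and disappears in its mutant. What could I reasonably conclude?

Let's follow the sugar. TarM, TarS and TarP draw on the same UDP-GlcNAc and decorate the same ribitol phosphate chains, which are then exported and anchored to peptidoglycan. Could our small signal come only from rare cells inducing the phage? Those cells mostly lyse, and they would have to supply roughly several percent of the harvested wall to be visible. That is unlikely in normally growing cultures, and the cassette lies away from tarP.

Next we harvest, extract and dialyse, leaving behind shed polymer, unreleased chains and short fragments. To turn a dominant β-1,3 product into a minor one, those losses would have to be strongly linkage-selective, yet the natural carrier's β-1,3 survives the same steps. Extraction won't move GlcNAc from position 4 to position 3 either. Finally, in the spectrometer, we could confuse β-1,3 with TarS's β-1,4, but the parent and deletion mutant anchor that assignment.

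We can therefore conclude that the prophage does alter RN4220's teichoic acid, adding a minor β-1,3-GlcNAc component attributable to TarP, while α-1,4 remains dominant in stationary phase. TarM outcompeting TarP is the likeliest explanation, although the two backgrounds could also differ in tarP expression. We would need a tarM-deleted lysogen to establish that mechanism, but we can book the spectrometer for the question as posed.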